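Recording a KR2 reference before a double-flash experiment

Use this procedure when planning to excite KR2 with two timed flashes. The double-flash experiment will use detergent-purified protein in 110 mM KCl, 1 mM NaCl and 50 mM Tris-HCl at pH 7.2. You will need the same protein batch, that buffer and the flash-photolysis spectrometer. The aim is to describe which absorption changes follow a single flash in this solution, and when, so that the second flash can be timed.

A flash-induced trace reflects the protein together with its buffer. For KR2 in detergent at pH 7.2 with 1 mM sodium, including 110 mM KCl yields a small signal from the late O intermediate, which otherwise hardly shows. Anyone attributing that signal to residual sodium would need a potassium-free comparison at matching sodium and pH. Here the KCl buffer is itself the condition of interest, so whatever it does belongs in the result.

1. Equilibrate the protein in the exact buffer intended for the double flashes, because a different salt could give a different response.
2. Use the planned temperature, protein concentration and flash energy, so that the amplitudes and timings carry over.
3. Record through to full recovery, including red wavelengths. Laboratories report differing results for O in KCl, so check its size in your own traces.
4. Report the absorption changes with the full recipe, subtracting nothing for potassium, since it will also be present later.
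5. Set the delay of the second flash directly from these traces.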